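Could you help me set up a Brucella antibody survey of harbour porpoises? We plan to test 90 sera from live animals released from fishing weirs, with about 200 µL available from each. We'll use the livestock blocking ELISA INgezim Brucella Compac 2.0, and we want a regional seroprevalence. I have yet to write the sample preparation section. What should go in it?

Most people would ask where to find an anti-porpoise conjugate, but a blocking kit doesn't need one.

That convenience makes it easy to overlook that you are taking a test outside the species it was calibrated for. An inhibition assay cannot tell why its reagent failed to bind. Too much unfamiliar sample may suppress the signal by itself, while too little leaves real antibody undetected.

Copying the livestock dilution could therefore inflate your regional figure. In dolphins this kit wrongly flags roughly one unexposed animal in four at 1:5, and one in fourteen at 1:10, probably because concentrated serum blocks nonspecifically or cross-reacts. A provisional 1:20 removes those errors without sacrificing confirmed infections, which begin to slip through at 1:40.

Porpoises may differ, so make a titration your first section. Ask other laboratories for sera from culture-positive porpoises, and for negatives, ideally dozens, from animals in human care without wild contact or suggestive illness and with previous negative tests. Your weir animals cannot serve, because their status is unknown. Test both sets in duplicate at those four dilutions, using the 40% cut-off. Discard any dilution that flags a known negative, and adopt the most sensitive one left.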